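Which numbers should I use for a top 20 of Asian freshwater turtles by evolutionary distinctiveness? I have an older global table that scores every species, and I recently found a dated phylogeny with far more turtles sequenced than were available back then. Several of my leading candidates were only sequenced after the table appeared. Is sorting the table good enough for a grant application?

Recalculate on the newer phylogeny, adding any missing turtles within their genus or family across many complete dated trees. Run picante::evol.distinct with type = "fair.proportion", rank the medians, and then filter to Asian freshwater species. Your late-sequenced candidates probably had imputed scores, which can be inflated or deflated depending on method, even when the old tree-derived ones remain good. Results differ among labs, so plot old against new for each kind to see for yourself. If you can't recalculate, don't let an imputed score win or lose a place without independent divergence evidence.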